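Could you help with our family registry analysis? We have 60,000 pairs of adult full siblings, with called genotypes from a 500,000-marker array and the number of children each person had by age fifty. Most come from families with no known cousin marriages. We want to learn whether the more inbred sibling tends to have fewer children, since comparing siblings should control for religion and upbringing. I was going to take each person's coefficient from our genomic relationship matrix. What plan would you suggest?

Compare the siblings on F_ROH, the proportion of each genome lying in runs of homozygosity beyond 1.5 Mb. Such runs carry two copies of an ancestral segment, including the rare recessives that probably drive the depression. Your matrix coefficient, F_GRM, also differs between siblings through incidental homozygosity at common SNPs. That noise flattens the slope, and extra pairs cannot restore it.

1. Filter autosomal calls at 5% minor allele frequency and 3% missingness per SNP and person. Keep ancestries apart, and skip imputation and pruning.
2. Call runs in PLINK, requiring 1,500 kb and 50 SNPs, with gaps up to 1,000 kb and at most 50 kb per SNP. Allow one heterozygote and five missing calls per 50-SNP window.
3. Divide summed kilobases by 3,000,000.
4. Subtract family means from offspring count and F_ROH, then regress the deviations, adjusting for sex and birth year. Expect considerable uncertainty, because siblings differ little in inbreeding.
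5. Test the choice, since researchers still disagree about it. F_GRM alone should recover about var(F_ROH)/var(F_GRM) of your slope, using within-family variances, and should add little in a joint model.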